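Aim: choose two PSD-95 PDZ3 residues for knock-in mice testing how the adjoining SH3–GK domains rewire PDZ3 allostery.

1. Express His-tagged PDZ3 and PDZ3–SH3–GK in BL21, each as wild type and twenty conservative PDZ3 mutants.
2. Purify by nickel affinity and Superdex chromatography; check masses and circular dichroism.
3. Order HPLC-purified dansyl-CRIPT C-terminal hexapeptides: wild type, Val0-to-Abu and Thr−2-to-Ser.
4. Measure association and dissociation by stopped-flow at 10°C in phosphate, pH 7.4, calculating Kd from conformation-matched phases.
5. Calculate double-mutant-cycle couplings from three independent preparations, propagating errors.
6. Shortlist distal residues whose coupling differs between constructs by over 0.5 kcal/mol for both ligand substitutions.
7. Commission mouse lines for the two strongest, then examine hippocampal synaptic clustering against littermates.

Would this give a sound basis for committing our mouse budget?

Your shortlist depends on differences between constructs reflecting the protein's own behaviour, so anything else that responds to SH3–GK matters. The His tags are a minor concern if placed identically and away from the groove. Phosphate and 10°C may shift affinities, but they provide a consistent comparison. Gel filtration, masses and circular dichroism address aggregation and gross misfolding, while matching kinetic phases avoids combining rates from different conformations.

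The dansyl group is harder to dismiss. On the amino terminus of a hexapeptide, this bulky hydrophobic label sits where upstream CRIPT residues would normally lie, within reach of the β2–β3 loop and the third helix, which leads into the SH3 linker. It could therefore make different contacts when SH3–GK is present, while the native upstream contacts are missing altogether.

A constant contribution from dansyl would cancel in each cycle. However, if a mutation alters the label's contacts and the ligand substitution shifts the peptide's seating or the conformational balance, the remainder appears as coupling. Your threshold corresponds to only about a 2.4-fold change in the affinity ratios, which such contacts could plausibly supply. Agreement between the two substitutions offers limited protection because both share the label, truncation and reference peptide. Independent preparations would reproduce the same bias.

There is also a gap between the cycles and the animals. A mouse carries the single mutation with all its consequences, so altered clustering could reflect weaker ligand binding rather than altered communication between domains. Ranking by coupling alone does not separate these effects.

I would hold the mouse budget pending two changes. First, repeat the shortlisted cycles in both constructs with longer, unlabelled CRIPT peptides, using competition or calorimetry, and retain only residues whose coupling differences persist. Second, choose among those for near-normal affinity towards the native peptide in PDZ3–SH3–GK, rather than simply taking the strongest two. I cannot say that the probe will distort your ranking, but I am confident that the present design could not reveal it if it did.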